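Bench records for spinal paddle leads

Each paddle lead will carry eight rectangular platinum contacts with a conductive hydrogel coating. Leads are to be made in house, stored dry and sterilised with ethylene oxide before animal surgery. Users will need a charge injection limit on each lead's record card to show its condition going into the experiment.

A coating can lose injection capability while its charge storage capacity looks unchanged. PEDOT/PVA-taurine on platinum rings does so after drying and ethylene oxide, which warrants checking paddles.

1. Soak sterilised, aerated leads for 24 hours in buffered saline, so the coating rehydrates.
2. Increase balanced, 100 microsecond biphasic pulses until end-cathodic polarisation reaches −0.6 V against Ag/AgCl. Subtract access voltage first, because it is a resistive drop.
3. Multiply current by phase width and divide by geometric area. Enter this on the card, since fabrication readings may be too high.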